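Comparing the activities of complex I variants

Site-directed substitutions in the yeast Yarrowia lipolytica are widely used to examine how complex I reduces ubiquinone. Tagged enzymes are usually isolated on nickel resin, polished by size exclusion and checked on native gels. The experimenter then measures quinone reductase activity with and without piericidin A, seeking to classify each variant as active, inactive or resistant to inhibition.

Use deamino-NADH (dNADH) as the electron donor, even for apparently pure enzyme. The alternative dehydrogenase NDH2 can accompany complex I through both columns in unpredictable amounts. It oxidizes NADH and ignores piericidin, making inactive variants appear both active and resistant. It has essentially no activity with dNADH.

Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin, and start with 200 µM dNADH. Divide the magnitude of the A340 minus A380 slope per minute by 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme concentration in mg/mL to obtain µmol/min/mg.

Run NADH wells alongside. Inhibitor-insensitive activity confined to those wells points to NDH2, as does an extra SDS-PAGE band near 60 kDa. Native gels can miss it.

A dNADH rate that resists piericidin and matches inhibited wild type is background. Leave it unnormalized, because correcting for one-quarter of normal complex I content would quadruple it and suggest residual function.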